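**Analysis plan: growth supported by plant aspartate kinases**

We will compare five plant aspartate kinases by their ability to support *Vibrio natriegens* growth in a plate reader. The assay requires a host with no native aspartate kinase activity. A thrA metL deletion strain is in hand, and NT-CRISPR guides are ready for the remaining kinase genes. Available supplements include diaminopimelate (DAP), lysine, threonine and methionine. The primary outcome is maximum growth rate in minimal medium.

Install a constitutively expressed, working kinase on a curable plasmid before deleting the last native kinase gene. This copy must lack the guide targets and homology arms. A supplemented, kinase-free intermediate is unlikely to survive, because DAP feeding apparently fails in this organism, perhaps at uptake.

After sequencing the deletions, we will introduce each plant gene on a compatible vector, then cure the helper. Only verified helper-free strains will enter the growth analysis, and failures to cure will be reported separately. Because evidence is limited, empty-vector cells will undergo parallel editing with all supplements.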